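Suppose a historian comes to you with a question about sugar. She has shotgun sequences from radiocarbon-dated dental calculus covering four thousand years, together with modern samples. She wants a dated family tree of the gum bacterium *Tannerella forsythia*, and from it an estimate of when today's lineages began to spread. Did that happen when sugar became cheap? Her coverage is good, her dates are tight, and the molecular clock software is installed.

Her date will depend on something the software never asks, which is whether all the tips belong to one species. Ancient calculus often contains a sister species, *Candidatus* Tannerella abscondita. Its reads map to *T. forsythia*, and the clock treats the differences between them as change within one lineage. That distorts both rates and dates. Worse, the sister lacks prtH and forsylisin, so she gets a persuasive story about virulence arriving with sugar.

How do you protect her? You rebuild the genomes without a reference. Assemble and bin every sample on its own. Demand at least 50 percent completeness and under 10 percent contamination, and prefer 90 and 5. Bring in isolates and reconstructed genomes, old and new, from the entire genus. Now cluster at 95 percent average nucleotide identity. This is the step that matters most, because it tells you which samples belong in her tree.

Check that species-derived and universal markers both recover those clusters as clades. Doubt a shabby genome standing alone, and consider joining clusters at 93 to 95 percent if the tree cannot part them. Put completeness and contamination next to the tips, so you can see any grouping by quality.

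Now you may choose references. Map against one from each cluster simultaneously, flag mixtures, and call unassembled samples provisional. Build one SNP alignment per species, and question any sample that still has surplus SNPs or a shared block of missing genes.

For gene histories, annotate consistently, build a pangenome, and follow frequencies within species. Look at relatives in other hosts, because a gene found there argues for loss over recent gain. Verify absences with reads, since forsylisin and other repetitive genes assemble poorly. Even reads may miss ancient genes near 35 percent GC. Missing genes alone prove neither identity nor harmlessness.

Then test the true *T. forsythia* alignment for temporal signal, and if it passes, run her clock.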